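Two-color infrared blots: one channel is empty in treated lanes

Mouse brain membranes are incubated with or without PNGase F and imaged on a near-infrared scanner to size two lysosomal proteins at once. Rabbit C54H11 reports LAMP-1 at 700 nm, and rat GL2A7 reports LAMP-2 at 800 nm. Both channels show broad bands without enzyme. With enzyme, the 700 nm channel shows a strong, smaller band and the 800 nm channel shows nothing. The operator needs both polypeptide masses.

Recording this as LAMP-2 degradation or a scanner fault would probably be wrong. The enzyme-free lane shows that the 800 nm channel works, while shifted LAMP-1 shows that the treated sample was digested, loaded and transferred.

Likely cause: GL2A7 no longer recognizes mouse LAMP-2 after PNGase F. Fluorescent detection depends on primary antibody binding just as chemiluminescence does, so raising the scan intensity is unlikely to help.

Remedy:

1. Replace GL2A7 with an antibody validated on the deglycosylated protein. A cytoplasmic tail antibody for the appropriate isoform is a sensible candidate. If it was raised in rabbit, probe it on a separate membrane from C54H11.
2. Rerun the pair, with identical denaturation and incubation for both tubes.
3. Look near 40-50 kDa, based on 0.11 kDa per mature residue plus residual O-glycans. A band there confirms that LAMP-2 survived and supplies its apparent size.
4. Investigate proteolysis or handling if the enzyme-free signal also disappears.

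Limits: Support for this effect is slim, and laboratories report differing outcomes. Verify it with both antibodies side by side, and do not assume other LAMP-2 clones share it.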